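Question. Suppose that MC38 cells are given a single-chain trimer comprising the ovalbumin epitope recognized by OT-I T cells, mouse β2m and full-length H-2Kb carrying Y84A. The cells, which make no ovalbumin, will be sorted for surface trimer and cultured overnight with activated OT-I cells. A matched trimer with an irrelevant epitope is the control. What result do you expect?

Model answer. The lack of ovalbumin to process is no obstacle, since the peptide is supplied on a tether.

A subtler issue is that the design is borrowed, and engineering that suits one protein may fail in a hybrid. On chimeric HLA-A2/H-2Kb, mouse β2m with Y84A or a disulfide trap can leave a proven TCR silent, for unknown reasons. There one starts with human β2m, native Y84 and H74L, without knowing which change matters.

That risk requires moving the design out of its established setting. Here both heavy chain and β2m are entirely murine, a combination known to present this epitope. Keep mouse β2m and Y84A, run the coculture as planned, and expect killing and IFN-γ release well above the control.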